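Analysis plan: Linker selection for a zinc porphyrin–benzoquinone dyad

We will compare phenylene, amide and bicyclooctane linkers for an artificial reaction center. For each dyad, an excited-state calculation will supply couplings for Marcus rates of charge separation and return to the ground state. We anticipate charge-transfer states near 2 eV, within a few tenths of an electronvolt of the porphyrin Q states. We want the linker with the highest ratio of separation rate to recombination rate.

The customary treatment, two-state fragment charge difference (FCD), scales an off-diagonal charge difference by the energy gap, so recombination across 2 eV is sensitive to small errors. Where excited states cluster, some recombination couplings can come out tens of times above their multistate counterparts, presumably because mixing with neighbors is ignored. Separation can change far less, so we cannot count on cancellation in our ratio. Experience varies from lab to lab, and we will therefore test every dyad.

We will construct the donor-minus-acceptor charge matrix across the ground state and all low-lying local and charge-transfer states. After diagonalizing it, we will group eigenvectors by eigenvalues near 0 and ±2, express the Hamiltonian in that basis, and rediagonalize each group. Elements linking the groups give the multistate FCD couplings. We will then add three states from the same calculation to assess stability, which by itself does not prove accuracy.

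All three rate ratios will be reported for each linker. If the winner depends on the scheme, we will synthesize the multistate favorite first.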